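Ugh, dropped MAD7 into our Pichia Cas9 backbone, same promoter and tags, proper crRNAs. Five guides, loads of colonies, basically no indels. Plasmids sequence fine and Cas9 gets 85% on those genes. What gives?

My best bet is the NLS, if your Cas9 tags include the usual SV40 one. In K. phaffii, SV40 serves Cas9 well but usually leaves MAD7 nearly ineffective, and five failed guides suggest a shared problem. I'd consider these in order:

- Replace SV40 with the NLS from K. phaffii Set7, in frame at the C terminus. The coding sequence matters too, and even human-codon versions differ severalfold, so ideally copy one validated with Set7 exactly. Host optimization can make things worse. The best pairing may vary by vector, so keep your current fusion as a control.
- The crRNA may be misprocessed. If you kept the hammerhead ribozyme, its pairing arm must now match the start of the direct repeat. Alternatively, use a repeat-spacer-repeat cassette and let MAD7 process it.
- Cutting may just be slow. Grow transformants for another two or three days in selective liquid at 30 °C, then replate.

While you clone, run a Western against your tag, if it has an epitope, with Cas9 alongside. Weak or truncated MAD7 points to expression, while a strong full-length band points to the NLS or crRNA. Also compare colony counts with a no-guide control, since similar numbers suggest little cutting.

Test the rebuilds in parallel on ADE2, using two or three guides with TTTV PAMs and 21 nt spacers, so you can count red colonies on low-adenine plates. Sequence a few, because MAD7 cuts far from the PAM. If nothing improves, request a MAD7 plasmid already validated in K. phaffii and move your spacers into it.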